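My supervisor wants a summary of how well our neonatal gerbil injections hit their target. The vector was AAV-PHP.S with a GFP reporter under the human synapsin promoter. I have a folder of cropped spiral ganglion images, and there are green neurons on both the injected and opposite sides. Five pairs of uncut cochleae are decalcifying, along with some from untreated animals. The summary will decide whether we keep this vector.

These crops cannot tell me what else we hit. Near the injection, I should expect most inner hair cells to be green as well, synapsin promoter notwithstanding. The opposite ear may show only neurons, possibly because it receives less vector, so it cannot vouch for the injected side. That dose explanation is unproven, and I will examine each side separately.

The uncut cochleae are my chance to see whole stretches of hair cell row alongside the neurons supplying them. I'll section them perpendicular to the modiolus at 220 µm, keeping one slice per turn. Thin cuts along the axis would give too few hair cells for a negative result to mean much.

After staining for GFP, parvalbumin and calretinin, I'll clear and take confocal stacks. Hair cells count as positive above mean non-neural background plus two standard deviations.

For both cell types, my table will give total over control density, positive over total density, and positive over control density. Controls must be the untreated animals, since vector evidently reaches both ears.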